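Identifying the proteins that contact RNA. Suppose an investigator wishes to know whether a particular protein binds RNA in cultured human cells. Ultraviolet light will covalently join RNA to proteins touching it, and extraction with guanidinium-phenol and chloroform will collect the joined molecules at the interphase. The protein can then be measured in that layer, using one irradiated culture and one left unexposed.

A difference between these cultures does not establish binding. Some proteins, including β-tubulin in HeLa cells, increase with irradiation although they bear no detectable RNA. The useful evidence is mobility: attached RNA retards a protein in a gel, and digestion restores its usual position.

1. Emulsify 200 µL of interphase, suspended in guanidinium-phenol, with about 7% chloroform.
2. Layer on four parts of 3.75 M lithium chloride in 50% isopropanol, which recovers less free protein than methanol does.
3. Invert slowly, rest for a minute, and repeat at least four times. Hurrying loses up to half the RNA.
4. Vortex, centrifuge at 14,000 × g for five minutes, and wash with 95% methanol. Deplete DNA and precipitate once more.
5. Before any protease step, hold equal portions at 37 °C for two hours with and without RNase Cocktail (2 µL per 15 µg RNA, minimum 0.2 µL).
6. Immunoblot alongside lysate and unirradiated material. Digestion should intensify nucleolin and leave β-tubulin unchanged or undetectable.

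Report binding when the candidate's normal-mass band clearly intensifies, and does so only in irradiated material. Any other candidate remains unproven and should go to an independent in-cell assay.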